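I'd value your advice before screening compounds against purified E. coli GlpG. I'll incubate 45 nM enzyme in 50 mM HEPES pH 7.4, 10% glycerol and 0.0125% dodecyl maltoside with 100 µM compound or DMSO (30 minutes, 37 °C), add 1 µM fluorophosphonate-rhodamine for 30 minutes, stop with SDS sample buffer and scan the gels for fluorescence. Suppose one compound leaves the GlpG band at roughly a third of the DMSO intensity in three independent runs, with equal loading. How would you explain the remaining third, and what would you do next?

Fluorophosphonates label efficiently because the active site activates the catalytic serine, and the signal accumulates irreversibly. Could the remainder be attachment elsewhere? Ordinary serines, tyrosines and lysines react orders of magnitude more slowly, so 1 µM probe for 30 minutes at pH 7.4 should give nothing approaching a third of the signal.

I'd read it as GlpG that was still able to react, meaning partial inhibition. Your compound may bind weakly, inactivate slowly, or dissociate and let the probe in. Next I'd run a concentration series and vary the preincubation time, test reversibility by gel filtration or dilution before labelling, and confirm inhibition with a substrate cleavage assay.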